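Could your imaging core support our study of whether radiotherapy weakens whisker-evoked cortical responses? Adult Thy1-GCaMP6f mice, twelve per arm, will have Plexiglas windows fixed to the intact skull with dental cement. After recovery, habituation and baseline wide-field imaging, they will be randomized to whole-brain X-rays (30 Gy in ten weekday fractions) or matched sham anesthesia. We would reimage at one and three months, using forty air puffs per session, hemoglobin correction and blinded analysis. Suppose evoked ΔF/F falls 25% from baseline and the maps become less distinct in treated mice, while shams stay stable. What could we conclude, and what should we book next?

The camera records fractional changes in light that has passed through cortex, skull, cement and Plexiglas after a puff of air. Reading a decline as weaker cortical responsiveness requires that the optical path and the sensory input both stay the same. Stable shams rule out ordinary window aging, habituation and repeated anesthesia, while hemoglobin correction addresses changes in blood absorption. Neither covers what radiation does to other tissues in the beam.

The Plexiglas is an unlikely culprit, because acrylic generally discolors at doses far above 30 Gy. The skull, however, is living tissue and receives essentially the full dose. Radiation can alter bone remodeling, marrow and the underlying dura, and could cloud the preparation or loosen its bond to the cement. Simple dimming cancels in ΔF/F, but extra scattering mixes the active barrels with their quieter surroundings, and added autofluorescence inflates the denominator. That could produce both a smaller peak and a less distinct map, only in treated mice, with neuronal activity unchanged. Forty puffs and blinded analysis would just measure the artifact precisely.

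The input is a second risk. If the field reaches the whisker pads, damaged follicles or thinned whiskers could make the same puff a weaker stimulus. Your proposed result would therefore show that irradiation reduces the evoked signal recorded through the skull. A neural deficit would be plausible, but not established, and further imaging through the same bone would share the ambiguity.

I would run the imaging with the snout shielded and book terminal electrophysiology in barrel cortex for mice from both arms, directly after the three-month session. Recording evoked field potentials and spiking during controlled deflection of intact whiskers bypasses the skull optics and standardizes the stimulus. If those responses also fall, you can conclude that radiotherapy weakens whisker-evoked cortical activity and move on to mechanism. If they are preserved, with enough precision to exclude a comparable decline, investigate the skull and window before claiming any loss of cortical function.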